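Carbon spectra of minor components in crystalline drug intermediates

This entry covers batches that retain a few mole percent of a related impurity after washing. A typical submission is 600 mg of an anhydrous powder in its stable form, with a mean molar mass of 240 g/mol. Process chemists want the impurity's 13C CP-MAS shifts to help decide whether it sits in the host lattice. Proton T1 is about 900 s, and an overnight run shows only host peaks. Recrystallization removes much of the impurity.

A proton T1 of 900 s allows only about 75 scans a day, and it must be shortened without dissolving anything. Vigorous dry milling with copper(II) chloride can bring such a T1 down to around a second while preserving the polymorph. Spin diffusion probably links the crystal interiors to the paramagnetic copper, so co-crystallization is unnecessary. Sensitivity at fixed time scales as 1/√T1, making the potential gain thirtyfold. Quadrupling the booking would merely double it.

1. Record a powder diffraction pattern and reserve untreated material, so that you can recognize changes later.
2. Add anhydrous CuCl2 at mole fraction x = 0.016 to supply the relaxation centres. Its mass is sample mass × (134.45/M) × x/(1 − x), where M is the mean molar mass. Here, 300 mg needs 2.7 mg.
3. Ball-mill without solvent at 30 Hz for 30 minutes. Light blending cannot be assumed to give enough contact.
4. Repeat the diffraction. Look for new phases, an amorphous halo and shifted peaks, which can signal altered impurity content. If anything has changed, mill a fresh portion more gently.
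5. Measure T1 by saturation recovery, with logarithmically spaced delays from 0.01 to 30 s. Add a few much longer delays to expose poorly doped material. If recovery is still slow, increase the milling or copper, then recheck structure and linewidths.
6. Recycle at 1.3 × T1 for the best sensitivity. A T1 of 1 s permits about 36,000 scans in 13 hours.
7. Confirm the impurity's environment and any fitted populations independently, because diffraction can miss local changes caused by milling.

These settings rest on one system and have not been shown to be optimal, so repeat the checks for each material. Metastable forms, solvates, easily amorphized solids and compounds that react with copper may not survive.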